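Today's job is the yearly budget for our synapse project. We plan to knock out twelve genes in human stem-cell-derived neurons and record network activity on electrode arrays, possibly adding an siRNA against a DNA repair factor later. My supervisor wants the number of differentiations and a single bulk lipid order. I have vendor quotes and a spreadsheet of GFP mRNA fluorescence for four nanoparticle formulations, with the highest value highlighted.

The number of cultures depends on the effect we can expect, which depends on how many neurons get edited. Nothing in this spreadsheet tells me that. GFP is a single short message, and our knockouts need long Cas9 mRNA and a small guide functioning together. The highlighted particle could be several times brighter than a rival and still give half its editing or less. I would then have bought a year of diluted phenotypes. Adjusting for saturation won't protect me, because saturation squeezes gaps without swapping ranks.

The evidence for such swaps is slim, so I can't assign odds or simply favor a dim particle. I'll ask whether anyone has compared these four with equivalent editing cargo in our cell type. Otherwise, the budget starts with a pilot.

First, I'll buy small amounts of everything that delivered without obvious harm, making sure the compositions vary, perhaps by including MC3 with a cationic cholesterol derivative.

Next, each gets Cas9 mRNA and the same chemically modified guide, 1:1 by mass. I'll apply 125 ng total RNA to 20,000 cells in 100 µL, plus a lower dose in case editing plateaus, with at least three wells per condition.

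I'll schedule sequencing for about day 14, since an early harvest could understate editing. At each dose I'll divide one candidate's mean indel fraction by another's and set viability beside the ratio.

Then I'll repeat with a fresh particle batch and differentiation. If the lead is no bigger than batch variation, toxicity and price settle it.

The siRNA work needs its own pilot because it changes the cargo. I'll compare against nontargeting siRNA and against Cas9 mRNA plus guide alone, all at equal total RNA, since it could beat the first and lose to the second.

My supervisor gets the pilot cost today. Culture numbers and the bulk order will follow the confirmed editing results.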